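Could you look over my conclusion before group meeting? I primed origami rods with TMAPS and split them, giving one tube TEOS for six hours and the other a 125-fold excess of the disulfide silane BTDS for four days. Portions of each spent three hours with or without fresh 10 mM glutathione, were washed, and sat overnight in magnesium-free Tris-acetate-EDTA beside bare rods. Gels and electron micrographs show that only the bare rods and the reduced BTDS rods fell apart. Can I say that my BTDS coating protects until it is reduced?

A hasty verdict would reject this experiment because it involves both TEOS and BTDS. That worry applies when the two share a reaction. There, even a minority of TEOS can leave a coating that resists glutathione, probably by forming a permanent network ahead of the bulkier silane. The cure is to omit TEOS and give BTDS a larger dose and more time.

Your precursors went into separate tubes, so they never competed, and the straightforward reading holds. Present it in this order.

1. Show the bare rods, which establish that the buffer destroys unprotected origami.
2. Show the unreduced BTDS rods, which establish that the coating protects.
3. Show the reduced BTDS rods beside the reduced TEOS rods, which ties the loss of protection to the cleavable coating.

State that glutathione removes protection, bearing in mind that some silica may remain. Other groups have had mixed outcomes with these coatings, so repeat the same controls whenever you change structures. For these rods, go ahead with your conclusion.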